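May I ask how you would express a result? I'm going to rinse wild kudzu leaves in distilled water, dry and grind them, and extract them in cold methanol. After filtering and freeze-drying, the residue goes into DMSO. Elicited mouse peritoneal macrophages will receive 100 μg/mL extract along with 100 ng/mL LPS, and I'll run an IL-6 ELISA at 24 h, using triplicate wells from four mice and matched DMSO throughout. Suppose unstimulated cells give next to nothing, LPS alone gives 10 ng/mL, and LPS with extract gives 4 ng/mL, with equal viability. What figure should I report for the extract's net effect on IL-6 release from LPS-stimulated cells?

Let's start with what we are comparing. Both sets of wells get the same LPS and DMSO, viability is equal, and the unstimulated baseline is essentially zero. So we have 10 ng/mL against 4 ng/mL, with neither cell death nor solvent explaining the gap.

We might wonder about microbial material on wild leaves, since rinsing won't remove all endotoxin. Could it distort the comparison? Cold methanol extracts LPS poorly, and we are already giving 100 ng/mL, which is usually near the top of the response curve. A little extra would barely move IL-6, and would tend to raise it. Tolerance is also an unlikely explanation, because it needs prior exposure and we add everything together. In any case, a net effect includes whatever the extract contains.

Next, could leaf polyphenols interfere with the ELISA? They would have to hide more than half the IL-6. At these cytokine levels we will typically dilute the supernatant tenfold or more, leaving at most about 10 μg/mL of crude extract in a large excess of carrier protein, and we wash it away before detection. Interference on that scale is unlikely.

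So we calculate (10 − 4)/10 and report a 60% reduction in LPS-stimulated IL-6 release at 24 h with 100 μg/mL extract, equivalent to 40% of the LPS plus vehicle control, with viability unchanged. We average the triplicates, work out the percentage for each mouse, and give the mean and interval for the four mice alongside the absolute concentrations.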